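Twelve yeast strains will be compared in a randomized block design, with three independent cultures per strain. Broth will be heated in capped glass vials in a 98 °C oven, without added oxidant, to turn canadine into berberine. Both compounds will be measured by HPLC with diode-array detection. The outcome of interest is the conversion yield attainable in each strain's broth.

The customary endpoint is disappearance of the substrate peak, but this comes long before berberine finishes forming and can understate attainable product about fourfold. Slowly reacting intermediates are the likely, though unproven, cause. We will instead budget about 36 hours and sample replicate vials with matched headspace at 0, 4, 12, 24, 36 and 48 hours, continuing until each broth's berberine is steady within replicate error. Yield will equal plateau berberine minus preheating berberine, all divided by initial canadine, in molar units. Only the deficit remaining then will count as loss.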